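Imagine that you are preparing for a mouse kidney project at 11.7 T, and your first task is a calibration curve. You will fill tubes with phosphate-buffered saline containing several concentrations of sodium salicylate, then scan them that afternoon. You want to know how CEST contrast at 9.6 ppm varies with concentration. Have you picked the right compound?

Some of you will be thinking of aspirin DL-lysine, and there is a place for it. Inject 100 µL of a 300 mM solution into a healthy male mouse's vein, and at this field you get around three times the kidney contrast that the same amount of sodium salicylate provides.

But look at what we are scanning today. These are tubes of buffer. They have no circulation, no kidneys and no enzymes to remove aspirin's acetyl group. Intact aspirin gives no signal, so you would see only whatever salicylate had formed by slow hydrolysis, and you would no longer know the concentration on your horizontal axis.

So do the ordinary thing. Prepare your dilutions and a buffer blank, match their pH and temperature, and saturate at plus and minus 9.6 ppm with the settings you intend for the animals. Take the negative-offset signal minus the positive-offset signal, divide by the unsaturated signal, and plot that against concentration. Sodium salicylate is the correct standard, so use it.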